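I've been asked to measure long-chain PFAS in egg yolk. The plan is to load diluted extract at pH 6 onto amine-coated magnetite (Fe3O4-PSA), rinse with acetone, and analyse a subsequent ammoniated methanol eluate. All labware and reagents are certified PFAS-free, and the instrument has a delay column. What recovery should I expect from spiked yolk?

Most people would worry about background contamination, but the certified supplies and delay column address that.

I'm more interested in the rinse that nobody will measure. A tidying step selects by some property, and target that shares the property goes out with the waste. Genome software can do this when separating parental chromosome copies: it trims ends that fail to align, and real genes then seem missing.

My trimmed ends would be whatever dissolves in the acetone. I suspect that recovery will be poor, and that I could wrongly blame the yolk extraction.

With milk extracts, plain acetone takes long-chain PFAS off these particles in 30 seconds, so I can't count on them holding as a weak anion-exchange cartridge does. The basic eluate probably gets only what remains. Yolk needs its own check. I'll defat spiked yolk extract before loading, sonicate the particles in 2 mL of acetone, and measure every fraction alongside blanks, adding labelled standards after elution. If the acetone holds the spike, as it should, that fraction goes for analysis in fluoropolymer-free vials.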